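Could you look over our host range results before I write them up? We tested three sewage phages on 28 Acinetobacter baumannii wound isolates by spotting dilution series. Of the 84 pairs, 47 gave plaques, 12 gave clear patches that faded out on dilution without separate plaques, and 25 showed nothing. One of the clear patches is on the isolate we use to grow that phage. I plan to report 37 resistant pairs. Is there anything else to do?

One of your phages fails to plaque on the very isolate you grow it on. Your scoring rule therefore calls a working host resistant, and it may be doing so elsewhere. Clearing can occur with or without replication, and in A. baumannii even a blank lawn can belong to a strain that supports the phage in broth. Accept the 47 positives and resolve the other 37 as follows.

First, find an indicator for each phage, meaning a strain on which it gives countable plaques. Look among your positives, and try capsule-deficient mutants if necessary. This choice matters most, because titring on a strain that cannot show plaques would simply reproduce your negative.

Next, set up three cultures per pair, each containing 6 ml LB, a 1:100 inoculum of overnight culture and about 10^4 PFU/ml of phage. Alongside them, run a known host to confirm activity, phage without cells to measure carryover, and cells without phage to expose prophages or inhibitors that affect the indicator.

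Shake at 37°C for three days, moving 60 µl into fresh medium to make 6 ml after days one and two. Sample before both transfers and on day three. Filter out the cells, or use chloroform if the phage tolerates it, and titre on the indicator.

Unreplicated phage can be no higher than P0/100^k, where P0 is the starting titre and k is the number of transfers. Yours would finish near 1 PFU/ml, far below the 200 PFU/ml that a 5 µl spot detects. Report "replicates in liquid" for titres that remain detectable and well above carryover with clean controls. Report "no infection detected" if the phage disappears while flourishing on the known host. Repeat late or isolated amplification from the original stock, since it may come from a mutant.

Publish the agar and broth findings separately. Do not substitute optical density readings, because a phage can multiply without slowing the culture.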